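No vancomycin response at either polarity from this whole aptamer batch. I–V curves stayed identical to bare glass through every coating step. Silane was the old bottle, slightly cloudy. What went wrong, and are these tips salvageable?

The silane is almost certainly the problem. Cloudiness means moisture has hydrolysed and polymerised it, so it probably left no usable layer for the linker and aptamer. Your curves agree: assuming an aminosilane such as APTES, rectification should weaken or reverse after silanisation, then swing back once DNA attaches.

The tips are probably salvageable, since unchanged conductance suggests they are open and essentially bare. I'd try three alongside three freshly pulled ones:

- Rinse inside and out with water, then ethanol, and dry thoroughly. Remove all the salt first, because crystals can block the opening.
- Clean with oxygen or air plasma for a few minutes if available, and recheck the I–V on a spare.
- Repeat your usual protocol with a new bottle of silane. For APTES, 1 to 2% in anhydrous ethanol for 30 to 60 minutes is a reasonable start, followed by rinsing and about 30 minutes at 110 °C.
- Check rectification before committing any aptamer. Surface charge shows more clearly in 10 mM KCl near neutral pH than in physiological saline, so use that before and after.

If both sets shift, carry on and recoat the rest. If only the new tips shift, the old surfaces are contaminated, and pulling more is quicker than further cleaning. If neither does, check that the solvent is dry and that liquid reaches the very tip without a bubble, or try vapour deposition.

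Should the silane step work but DNA produce no further change, look at the coupling. NHS ester linkers also spoil with moisture, and thiolated aptamers need fresh reduction and desalting. There's no reason to blame the aptamer itself yet, as it has probably never been on the glass.

Let the new silane reach room temperature before opening, and store small aliquots under dry nitrogen or argon.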